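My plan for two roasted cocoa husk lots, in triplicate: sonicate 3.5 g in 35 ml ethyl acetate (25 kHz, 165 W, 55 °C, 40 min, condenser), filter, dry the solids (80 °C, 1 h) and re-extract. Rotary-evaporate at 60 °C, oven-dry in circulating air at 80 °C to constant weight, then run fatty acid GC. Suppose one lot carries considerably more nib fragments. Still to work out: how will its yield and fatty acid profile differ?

Let's put the two materials side by side. Nib is roughly half fat, whereas clean husk holds only a few percent. Every extra 10% of nib by weight should therefore add roughly five percentage points of yield, and nib fat will quickly dominate the extract.

Now we can follow what the handling does. Sonication, drying the solids and oven-drying the extract all expose fat to warmth and air. Could oxidation erase the difference? Cocoa butter is mostly palmitic, stearic and oleic acids, with only about 3% linoleic, and it is unusually resistant to oxidation. A few hours at 80 °C may raise peroxides and trim some linoleic acid, especially in the husk-rich extract, but we would need extensive destruction to change the main pattern. That is unlikely unless drying drags on for days, so we should keep it short and equal between lots.

Ethyl acetate also takes up some caffeine, theobromine and phenolics, which we will weigh as though they were fat. These could matter proportionally in a lean husk extract, but probably amount to around a percent of the starting mass or less, too little to reverse a large nib contribution. Without a catalyst, the solvent will not appreciably transesterify the fat, and drying removes it before derivatization. Filtering should lose little because cocoa butter stays dissolved in warm solvent, and the second extraction recovers most retained liquor.

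We should expect the nib-rich lot to give a clearly higher yield and a profile closer to cocoa butter, roughly 26% palmitic, 35% stearic, 34% oleic and 3% linoleic. Typically that means more stearic and less linoleic acid and minor fatty acids, with smaller changes in palmitic and oleic. The profile may shift much less than the yield, because roasted husk already carries migrated cocoa butter. The plan can stand, with yield reported as crude extract.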